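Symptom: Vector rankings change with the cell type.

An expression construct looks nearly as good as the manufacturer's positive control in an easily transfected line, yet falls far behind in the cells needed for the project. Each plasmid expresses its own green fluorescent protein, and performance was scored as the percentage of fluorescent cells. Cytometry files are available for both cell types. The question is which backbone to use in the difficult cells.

The usual response is to adopt whichever plasmid scores higher, but that ranks the reporters along with the backbones. Even near relatives differ: TurboGFP gives less signal and fewer positives than the GFP in pmaxGFP. Where expression is weak, a loss of brightness pushes many cells into the negative peak, so check your histograms for that overlap.

The remedy is to give both backbones one reporter. Transfer your insert into the control backbone, preserving its translation start context and position in the transcript. In the difficult cells, test equimolar amounts of your construct (A), the rebuilt control (B) and the original control (C), with a nonfluorescent plasmid to set the gate. Repeat on different days and calculate same-day ratios of percentage and intensity.

Choose the backbone by A/B. A value near one means either will serve, while a low value points first to your promoter and intron. B/C gives the reporter's contribution, which is too thinly documented to assume. Neither ratio establishes a delivery difference without a separate uptake measurement.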